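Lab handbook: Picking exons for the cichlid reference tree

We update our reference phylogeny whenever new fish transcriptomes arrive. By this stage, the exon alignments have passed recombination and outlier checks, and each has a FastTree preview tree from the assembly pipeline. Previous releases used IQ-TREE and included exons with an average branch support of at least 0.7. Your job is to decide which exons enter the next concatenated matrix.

1. Set the previews aside. FastTree generally scores branches much higher than IQ-TREE's SH-aLRT does, so our threshold could let nearly every exon through.
2. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` per exon, because fast mode supplies the appropriate supports affordably.
3. Keep exons whose mean internal support, divided by 100, reaches 0.7. Include zeros, since omitting them inflates the mean.
4. Before ever substituting FastTree, recalibrate against IQ-TREE on about 50 exons and confirm on others, because the difference in fish is uncertain.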